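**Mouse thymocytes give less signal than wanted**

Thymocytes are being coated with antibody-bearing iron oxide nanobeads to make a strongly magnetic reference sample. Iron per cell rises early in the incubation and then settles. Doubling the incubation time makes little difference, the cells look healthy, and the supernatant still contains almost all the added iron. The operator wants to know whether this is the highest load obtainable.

**Likely cause.** The suspension may be spent even though it is full of beads. Beads probably differ in antibody number and orientation, and the few that attach readily may be gone. A first plateau can be just a third to a half of capacity, however well an exponential fits it. Agreement with a packing calculation settles nothing, because plausible inputs move that estimate severalfold.

**Remedy.** Give the cells new beads until they stop gaining any.

1. Prepare parallel tubes for one, two, three, four and five rounds, each with a million cells in 100 µL of cold PBS containing BSA. Prepare an antigen-negative set too.
2. Add 70,000–200,000 beads per cell, converting to mass with your own product's count per microgram.
3. Keep the tubes at 4°C for 30 minutes, mixing gently at 10-minute intervals.
4. Centrifuge for 10 minutes at 300 × g and remove the supernatant. For each further round, resuspend in the same volume with a full dose of unused beads and return to step 3. Never put the old suspension back.
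5. When a tube finishes its rounds, wash it twice by centrifugation. Count the cells and assay iron against bead standards that contain cells.
6. Subtract the matching negative control, whose background grows with every round, and plot beads per cell against round number.
7. Take capacity from where this plot levels off. Plan on about three rounds. Label any one-round figure as an apparent plateau and give its dose.

**Confirming the diagnosis.** Support for this remedy is limited to human cells and a narrow range of beads, and the cause has not been measured directly. Include one incubation with the same total dose and duration. You can also offer used supernatant and unused beads, at equal bead concentration, to fresh thymocytes. Weaker loading from the supernatant points to depletion.

**When to stop.** If new beads bring no gain, accept the original value. Ordinary separations that already recover enough cells need no extra rounds.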